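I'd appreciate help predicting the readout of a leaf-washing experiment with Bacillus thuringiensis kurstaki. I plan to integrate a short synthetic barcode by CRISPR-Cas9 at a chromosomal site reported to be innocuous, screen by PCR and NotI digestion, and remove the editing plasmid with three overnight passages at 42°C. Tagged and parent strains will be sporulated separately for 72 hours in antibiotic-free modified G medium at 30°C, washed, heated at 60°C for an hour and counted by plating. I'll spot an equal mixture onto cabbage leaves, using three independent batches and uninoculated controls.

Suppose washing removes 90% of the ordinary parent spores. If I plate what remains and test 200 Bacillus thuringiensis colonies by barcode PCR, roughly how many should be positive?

I start with the ratio, since that is what the colonies report. If both strains lose 90% of their spores, an equal mixture remains equal, and washing changes only how much I need to plate.

Could the barcode handicap the tagged strain or disappear? A short insert at an innocuous site should cost very little. The strains are also sporulated separately and counted after heating, so any difference in growth, spore yield or plating efficiency is largely absorbed when equal viable counts are mixed. As for loss, the barcode is copied with the chromosome and needs no antibiotic to maintain it. Even losing it from a tenth of the tagged spores would only lower the expectation from 100 to 90, and spontaneous deletion should be orders of magnitude rarer than that.

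I pause longer over the three passages at 42°C, because heat can cure native kurstaki plasmids along with the editing plasmid. That could remove crystal genes and alter the protoxin associated with the spore coat, without showing in the barcode PCR or NotI screen. But would it change retention on cabbage enough? If the tagged spores were retained at 5% against the parent's 10%, I would get about 67 positives, and at 20% I would get about 133. So it takes something approaching a twofold change to stand out clearly. Adhesion depends largely on the exosporium, whose main components are chromosomally encoded, so I have no strong reason to predict such a shift. I would still look for crystals in the tagged preparation, particularly if crystals are how the colonies will be identified as B. thuringiensis.

I therefore expect about 100 of the 200 colonies to be barcode-positive. Sampling alone gives a standard deviation of about seven, or a 95% range of roughly 86 to 114, with a little extra spread from the plate counts used to make the mixture.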